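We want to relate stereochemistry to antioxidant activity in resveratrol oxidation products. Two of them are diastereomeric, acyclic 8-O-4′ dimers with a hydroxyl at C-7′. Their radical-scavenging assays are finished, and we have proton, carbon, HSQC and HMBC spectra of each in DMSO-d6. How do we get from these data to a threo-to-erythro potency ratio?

The ratio depends on correct labels. An observed coupling is a population-weighted average, J = ΣpᵢJᵢ, so rotation about C-7′–C-8′ can erase configurational differences. That probably explains why both isomers give just over 6 Hz in DMSO-d6. Couplings and ROEs fail even for 7′-ethers.

You therefore need another observable. Empirically, threo has both C-7′ and C-8′ about 0.5–1 ppm further downfield under identical conditions. Label the pair accordingly, then check in acetone-d6, expecting roughly 7 Hz for threo and just under 6 for erythro. If these thinly tested criteria disagree, keep your ratio tentative.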